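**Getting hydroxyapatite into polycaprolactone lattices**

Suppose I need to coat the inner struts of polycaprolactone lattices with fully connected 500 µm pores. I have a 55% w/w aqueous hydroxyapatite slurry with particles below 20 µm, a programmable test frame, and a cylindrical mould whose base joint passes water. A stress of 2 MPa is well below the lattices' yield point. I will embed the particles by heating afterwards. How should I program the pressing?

**Best answer**

Crushing such a soft polymer is the obvious fear, but you already have a safe load in 2 MPa.

What remains open is the duration of the push, in an apparatus where liquid can part company with solids. A crowded suspension thickens sharply on losing a little liquid, so filling may have to outrun drainage. With PLA and concentrated calcium carbonate, ordinary testing rates of 1–5 mm/min leave little coating, probably for this reason, while uptake improves up to about 100 mm/min. Your base joint offers water a similar exit. I would suspect that a slow program could reach full load with the lattice largely empty, and make hydroxyapatite seem unsuitable.

Treat speed as the setting likely to control entry, despite your wide pores. Start in displacement control at 100–200 mm/min, running without a pause to the force that gives 2 MPa over the bore area. If a spare shows overshoot, bring the stop trigger down.

That range comes from another material, so check it by pressing lattices at, say, 5, 50, 100, 200 and 400 mm/min with identical force and heating. Wash, dry, weigh and section them, then adopt a speed at which mass gain has levelled off and the core is coated.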